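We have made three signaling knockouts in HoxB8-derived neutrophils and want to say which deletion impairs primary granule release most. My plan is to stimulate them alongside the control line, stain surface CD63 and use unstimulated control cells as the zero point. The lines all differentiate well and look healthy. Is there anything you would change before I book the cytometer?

Rank the deletions by myeloperoxidase (MPO) released into the supernatant, measured by ELISA, and give every line its own unstimulated wells. CD63 can stay near half its stimulated level despite a complete block of MPO release, and the discrepancy varies with the pathway. Knockouts can also lower resting CD63, so borrowing the control's zero inflates inhibition.

Calculate percent inhibition as 100 × [1 − (knockout stimulated − knockout unstimulated) / (control stimulated − control unstimulated)], then average at least three independent experiments. Support for the discrepancy is narrow, so stain the pellets for CD63 to check it in your lines.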